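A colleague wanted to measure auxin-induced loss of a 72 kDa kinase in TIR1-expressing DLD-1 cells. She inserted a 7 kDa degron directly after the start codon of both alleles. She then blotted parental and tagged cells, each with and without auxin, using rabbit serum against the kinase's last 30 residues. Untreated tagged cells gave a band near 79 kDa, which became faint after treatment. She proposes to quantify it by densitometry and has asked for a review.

Her plan is sound, and she should go ahead with this serum.

A serum against a short C-terminal peptide can mislead when a tag is fused to that same end. Its few epitopes may depend on the free terminus, so the fusion can be invisible even on a denaturing blot. Here the degron follows the start codon, leaving the C-terminus untouched. The untreated band near 79 kDa also matches the kinase plus its tag, which directly shows that the serum detects the fusion. She has no need for another antibody.

The measurement proceeds in the ordinary way.

1. Keep all four samples on one membrane. Untreated tagged cells supply the baseline, while the parental pair shows whether auxin alone changes the kinase's abundance.
2. Run a twofold dilution series of untreated tagged lysate alongside them. This establishes the linear range and the smallest amount of fusion that she can detect.
3. Choose an unsaturated exposure, subtract local background from each fusion band, and divide by that lane's loading signal.
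4. Calculate the fraction removed as 1 − (normalised signal with auxin / normalised signal without auxin). If the faint band lies below the range that she can quantify, she should report a lower bound on depletion.
5. Look over the rest of each tagged lane. A band at 72 kDa could be untagged kinase or kinase that has lost its degron, and persistent smaller bands could be processed fragments that escape degradation.
6. Repeat with independent cultures, and report the treatment time and the spread of the values.

She has a visible fusion of the expected size whose signal falls with auxin. Provided that the fall remains after loading is accounted for, she can describe the cells as depleted and move on to their phenotype.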